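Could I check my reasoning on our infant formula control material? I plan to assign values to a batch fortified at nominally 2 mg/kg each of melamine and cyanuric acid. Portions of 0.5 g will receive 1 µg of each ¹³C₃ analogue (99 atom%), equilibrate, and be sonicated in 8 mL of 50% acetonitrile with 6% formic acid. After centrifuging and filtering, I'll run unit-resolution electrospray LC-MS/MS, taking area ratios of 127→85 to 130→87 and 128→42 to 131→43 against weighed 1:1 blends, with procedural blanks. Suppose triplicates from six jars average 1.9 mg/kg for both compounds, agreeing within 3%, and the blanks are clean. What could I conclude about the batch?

If the assigned values were wrong despite clean blanks and close agreement, the fault would have to affect every portion alike, either by distorting the isotope ratio or by preventing the spike from representing the native compound.

Signal crossing between channels is the first candidate. The pairs are three mass units apart, which unit resolution separates well. Natural M+3 abundance for these small molecules is roughly a few hundredths of a percent or less, and at 99 atom% the entirely unlabelled fraction of the standard is about one part per million. Around 3% of the standard is the ¹³C₂ species, but this falls outside both monitored precursor channels. Moreover, 0.5 g at 2 mg/kg contains 1 µg, so samples closely match the 1:1 calibration blends and these effects largely cancel. Overlap would need to reach several percent to matter, and it falls far short.

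The second candidate is poorly soluble melamine cyanurate. Native material locked in crystals could be spun down while the labels stayed dissolved, giving precise but low results for both compounds. However, complete extraction gives only about 0.125 mg/L of each, below the complex's rough water solubility of a few mg/L, and 6% formic acid protonates melamine and favours dissociation. Sonication helps further, and losses after equilibration affect analyte and label equally. Finding 95% of the nominal amount also leaves little room for a substantial hidden fraction.

The batch can therefore reasonably be assigned about 1.9 mg/kg of each compound, with the sampled jars homogeneous to about 3% at the 0.5 g portion size. The stated uncertainty should include standard purity, blend preparation and between-jar variation. The 5% shortfall from nominal may lie within the combined uncertainty of fortification and measurement, and does not by itself indicate a faulty method.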